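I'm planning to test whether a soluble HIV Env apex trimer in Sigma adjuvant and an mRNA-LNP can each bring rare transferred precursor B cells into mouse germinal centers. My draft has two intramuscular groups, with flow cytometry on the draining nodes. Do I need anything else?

Yes. Make your main protein group intraperitoneal, at the same dose, and measure donor cells in splenic germinal centers. This formulation can barely prime rare precursors intramuscularly while working intraperitoneally, so your evenhanded design could make you discard a functional immunogen. Leave the mRNA group as planned, and treat intramuscular protein as an extra control for route. Interpret differences as differences between complete regimens. The evidence is limited to one trimer and adjuvant in mice, so running both protein routes will also show whether it applies to yours.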